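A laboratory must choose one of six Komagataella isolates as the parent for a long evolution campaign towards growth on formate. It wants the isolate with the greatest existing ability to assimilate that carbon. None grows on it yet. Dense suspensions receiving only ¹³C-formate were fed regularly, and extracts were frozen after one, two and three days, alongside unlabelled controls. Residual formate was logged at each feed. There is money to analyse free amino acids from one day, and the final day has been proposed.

The ranking depends on what enrichment represents at harvest. Take a free pool of constant size P and labelled fraction E. Let labelled molecules arrive from assimilation at rate a, and unlabelled molecules from existing biomass at rate b. Outflow is then a + b, giving

P × dE/dt = a − (a + b)E.

Thus E moves towards a/(a + b). It reflects recent supply, and falls whenever that ratio sinks below it.

Assimilation needs ATP and reductant, yet formate oxidation yields just one NADH. Prolonged incubation probably starves the cells, reducing a while b continues, even with formate present. Ranking on day three could therefore reward endurance and discard the best assimilator.

It follows that the 24-hour extracts should be analysed. First check the logs by computing, for each feeding interval,

q = (starting formate − remaining formate)/(duration × cell density).

Any isolate whose q had already collapsed needs repeating with an earlier harvest. Then compare isolates by control M+0 fraction minus labelled M+0 fraction in serine and methionine, treating differences within error as ties.

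Support for this timing is limited, so confirm the leading candidates with a short time course before committing.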